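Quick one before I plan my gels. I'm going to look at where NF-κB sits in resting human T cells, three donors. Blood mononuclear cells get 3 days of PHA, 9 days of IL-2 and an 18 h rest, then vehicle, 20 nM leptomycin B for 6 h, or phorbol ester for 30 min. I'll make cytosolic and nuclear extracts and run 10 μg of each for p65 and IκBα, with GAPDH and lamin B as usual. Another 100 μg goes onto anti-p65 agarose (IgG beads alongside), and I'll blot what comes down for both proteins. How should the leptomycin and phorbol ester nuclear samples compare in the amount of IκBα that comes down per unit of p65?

You should get much more IκBα per unit of p65 from the leptomycin nuclei. NF-κB and IκBα shuttle through the nucleus even in resting cells, and blocking CRM1 traps both there, largely bound together. Phorbol ester instead triggers IκBα degradation, so the p65 entering the nucleus is mostly free of it. At 30 minutes, little newly made IκBα should have arrived.

The thing that could undo this is cytosolic carryover, since the cytosol is full of p65–IκBα complexes that would precipitate just as well. To create the difference, though, it would have to be substantial and selective for the leptomycin samples. Your vehicle nuclei go through the same fractionation, and GAPDH will reveal uneven contamination. Nonspecific nuclear accumulation is no better an explanation. Leptomycin retains proteins that depend on CRM1 for export, which is the behaviour you are testing, and merely sharing a compartment would not make IκBα come down with anti-p65 above the IgG background.

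So the expectation holds. Leptomycin nuclei should show increased p65 and IκBα with clear co-precipitation, phorbol ester nuclei should show p65 with little or no associated IκBα, and vehicle nuclei should have little of either. Run each donor's nuclear precipitates on the same gel and divide the IκBα signal by the p65 recovered in that lane. The ratio should be clearly higher with leptomycin in all three donors.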